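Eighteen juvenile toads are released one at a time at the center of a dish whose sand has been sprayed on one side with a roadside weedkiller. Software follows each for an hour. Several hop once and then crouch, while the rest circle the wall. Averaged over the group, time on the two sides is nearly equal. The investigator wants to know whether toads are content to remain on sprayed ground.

Work out what each behavior contributes. A toad that hops randomly and freezes scores 0% or 100%, averaging 50%. A toad circling the wall also scores about 50%. Any mixture thus averages about 50%, even if every animal would eventually rest on clean sand. Since indifference and delayed avoidance predict the same first hour, neither that mean nor its confidence interval separates them. The observation must last long enough to include settled resting. Record for about 24 hours, even if you score only hourly, and compare each toad's 100 × treated / (treated + clean) with 50% in a signed-rank test across animals.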